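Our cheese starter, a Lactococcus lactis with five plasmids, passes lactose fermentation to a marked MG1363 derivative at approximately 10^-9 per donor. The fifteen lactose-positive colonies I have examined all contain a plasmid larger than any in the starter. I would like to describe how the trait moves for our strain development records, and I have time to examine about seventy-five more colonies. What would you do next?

I would examine twenty-five from each of three recipients. Your large plasmid may be a fusion, but with transfer this scarce, MG1363 could be showing you just one of several products. Deeper sampling would preserve that bias. Even recA⁻ laboratory E. coli can differ in this way, although support is limited and inconsistent. Whether lactococci do is something your comparison must establish.

Use MG1363 and two lactose-negative, counterselectable strains from other lineages. Give all three portions of the same four independent starter cultures. Pick across matings, run PCR for the lactose genes and all five replicons, and record each recipient separately. Similar colony counts do not imply similar plasmids. Use digests or long reads alongside the starter's to distinguish fusions from insertions.

Then electroporate each product into one plasmid-free Lactococcus and mate it onward, into both a standard recipient and the strain that first received it. If transfer rises by orders of magnitude, forming the product was probably the rare event. If nothing transfers, suspect a helper and note your detection limit.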